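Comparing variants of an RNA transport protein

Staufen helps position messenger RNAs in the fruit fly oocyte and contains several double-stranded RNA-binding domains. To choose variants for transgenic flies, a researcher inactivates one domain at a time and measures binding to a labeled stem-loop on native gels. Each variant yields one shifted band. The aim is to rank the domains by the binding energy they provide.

Such a ranking requires complexes of equal stoichiometry. If a protein self-associates, inactivating one domain may weaken binding while producing a larger, slower multimer that still forms a single band. Whether this occurs must be tested for each protein. Size wild-type and variant complexes by gel filtration at three or more protein concentrations covering the binding transition. Increasing mass suggests multimerization. Apply ΔΔG = RT ln[Kd(variant)/Kd(wild type)] only where compositions agree. Elsewhere, list the apparent Kd with the measured size, because the affinity change may partly reflect assembly.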